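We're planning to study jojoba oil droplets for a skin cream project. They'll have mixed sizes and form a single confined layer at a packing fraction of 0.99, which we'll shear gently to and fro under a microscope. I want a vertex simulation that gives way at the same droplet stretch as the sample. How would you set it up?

Let measured yielding set the junction spacing at which neighbors switch, ℓ = α√((1−φ)/ρ), for packing fraction φ and ρ droplets per area. The textbook α ≈ 2 assumes junctions touch first and misses the yield stretch. Switching looks earlier than that, although the evidence is slim.

Read off the stretch where droplet deformation accounts for half the shear, and adjust α toward it. Expect the fit to favor about double, but stay under 3 at your packing, where simulations start breaking down. Report α as a calibration, along with any mismatch left.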